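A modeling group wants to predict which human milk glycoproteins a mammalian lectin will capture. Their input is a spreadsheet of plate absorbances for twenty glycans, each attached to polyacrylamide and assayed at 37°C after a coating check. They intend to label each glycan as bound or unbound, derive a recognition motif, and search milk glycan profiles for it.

Signal requires that a glycan be present, suitably displayed and recognized. Coating checks establish only presence, so zero signal leaves two explanations, and choosing wrongly makes the motif too narrow. Separating them requires changing the display. Therefore, assay every glycan on both albumin and polyacrylamide against carrier blanks, add 4°C for weak binding, and cross-check on natural material such as phenotyped milk. Label specific, reproducible signals "bound", label well-controlled failures throughout "undetected", and omit unresolved cases from fitting. The frequency of such misses is unknown, so check whether relabeling changes the predictions.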